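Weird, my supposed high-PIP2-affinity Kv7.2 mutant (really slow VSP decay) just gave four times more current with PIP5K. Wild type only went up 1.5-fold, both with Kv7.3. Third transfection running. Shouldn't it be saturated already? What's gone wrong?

Probably nothing. My bet is that the mutant isn't saturated and the slow VSP decay is misleading you. A reproducible fourfold boost, against 1.5-fold for wild type, usually suggests lower apparent PIP2 affinity. I'd consider these explanations in order:

- The mutant may need more PIP2 yet respond slowly to losing it. Slower PIP2 exchange in both directions could do this, though that mechanism is unproven. Muscarinic depletion can mislead in the same way.
- VSP may be depleting PIP2 more slowly in the mutant cells, through weaker expression or series resistance error. Match VSP fluorescence, compensate 70 to 80%, and compare pulses of 0.1 to 2 seconds at +100 mV, extending to 10 if needed. Measure inhibition at a fixed test voltage before and after, since continuing channel activation can mask decay during the pulse. Leave out PIP5K, which itself slows decay.
- The mutant may bind PIP2 well but open poorly. Extra PIP2 can shift activation negative, exaggerating the gain at a submaximal voltage. Compare full tail current curves and their maxima.
- PIP5K may be increasing channel number, since you're comparing separately transfected cells. Balance DNA with empty vector or kinase-dead PIP5K, and check surface biotinylation.

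The quickest check is absolute current density at +40 mV in your existing recordings. Low basal current that PIP5K raises to the level of wild type with PIP5K supports a greater PIP2 requirement, provided surface expression is normal. Then look at recovery after comparable VSP depletion. If that's slow too, suspect altered kinetics, and don't calculate affinity from the two rates.

Rescue can't separate binding from gating. To confirm apparent affinity, apply roughly 1 to 300 µM diC8-PIP2 to inside-out patches and compare EC50 values. I'd drop the high-affinity label for now.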